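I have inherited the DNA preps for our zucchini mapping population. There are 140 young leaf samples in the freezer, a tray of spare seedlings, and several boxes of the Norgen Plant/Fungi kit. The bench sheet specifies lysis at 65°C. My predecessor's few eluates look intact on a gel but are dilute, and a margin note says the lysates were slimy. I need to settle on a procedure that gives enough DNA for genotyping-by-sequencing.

Slimy lysates suggest mucilage, and this kit pairs CTAB lysis with a silica column. My instinct is to heat longer, but I only recover DNA that binds. Heat may dissolve more of the material that interferes with binding. That mechanism is unproven, yet young squash leaves can give around three times as much DNA without heat, so temperature is the thing to change.

My procedure will be as follows.

1. I grind up to 100 mg of frozen leaf to a fine powder.
2. I add 500 µL Lysis Buffer L and 1 µL RNase A, then vortex for 20 seconds.
3. I incubate at about 25°C for ten minutes, inverting two or three times. I avoid a cold bench, where CTAB could precipitate.
4. I mix in 100 µL Binding Buffer I and hold the tube on ice for five minutes.
5. I spin through the filter column for two minutes at 20,000 × g, then finish according to the kit.

The support comes from a single laboratory, so I will check on the spare seedlings first. I will divide about ten frozen powders into equal masses, lysing one half at 25°C and the other at 65°C. Five pairs would be too few to reach two-sided significance at 0.05 in a Wilcoxon signed-rank test.

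From fluorometric yields, I will calculate the fold change as exp(mean(ln(unheated yield / heated yield))). I also want A260/A230 near 2.0–2.2 and an intact high-molecular-weight band. If heating lowers both yield and that ratio, I will suspect co-extracted contaminants.

Unheated squash DNA is suitable for genotyping-by-sequencing. I will allow for threefold or greater concentrations when planning dilutions, but normalize every eluate from its own reading. The revised sheet will say that grasses and SDS-based kits still start at 65°C.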